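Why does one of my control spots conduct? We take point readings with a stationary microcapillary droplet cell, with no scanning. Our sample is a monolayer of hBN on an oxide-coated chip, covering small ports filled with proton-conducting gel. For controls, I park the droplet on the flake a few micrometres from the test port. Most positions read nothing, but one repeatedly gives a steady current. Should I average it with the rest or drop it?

First find out what the droplet was sitting on. If it covered a wrinkle, protons could cross the hBN and run beneath the fold to a port, with the oxide fully intact. Averaging would then bias your control, and dropping the reading would hide real transport. Image the filled chip by AFM and follow any ridge from that spot, including towards other ports. Report a connected spot separately, investigate an unconnected one for leakage, and place controls on flat areas away from port edges. Trapped water is the likely carrier, though support for this pathway is still thin.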